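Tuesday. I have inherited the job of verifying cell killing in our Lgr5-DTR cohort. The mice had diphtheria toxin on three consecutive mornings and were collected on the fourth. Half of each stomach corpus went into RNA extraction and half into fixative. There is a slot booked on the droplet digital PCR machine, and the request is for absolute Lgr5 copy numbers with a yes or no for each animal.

What would those copies tell me? Droplets count molecules, whichever cells made them. After days of chief cell loss, the remaining gland and isthmus cells seem to turn up Lgr5, probably in response to stromal Rspo3. I could measure no decrease at all in a stomach nearly emptied of chief cells. Better precision cannot fix that, and an in situ probe would light up the survivors too.

So my verdict has to come from the fixed halves. I will stain for GIF, GSII and Ki67, then count GIF+ cells in vertically cut glands from matching regions, keeping GIF+GSII+ cells separate. Each animal gets a score of 1 − (its GIF+ cells per gland ÷ vehicle mean). I want basal staining almost gone, with controls intact. My provisional bar is 80–90%, pending a pilot. I also need histology to show that the cells themselves have disappeared.

Support for this is thin and labs disagree, so I will use the booking to plot copies against cell counts and see how our mice behave.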